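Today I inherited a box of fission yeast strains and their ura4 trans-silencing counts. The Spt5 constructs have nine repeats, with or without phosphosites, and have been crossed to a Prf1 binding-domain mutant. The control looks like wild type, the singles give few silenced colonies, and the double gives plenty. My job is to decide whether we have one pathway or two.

I must first remake the double with all eighteen repeats substituted at endogenous spt5. Having only nine is a third mutation, which can turn epistasis into strong synergy even if the control looks normal and the site mutant alone ignores length.

I will replicate all eight length, site and partner combinations. With negligible background, single-mutant frequencies a and b predict a + b − ab for independence and about max(a, b) for epistasis. Only the eighteen-repeat comparison decides the pathway. Synergy confined to nine would mean that length buffers the combined defect.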